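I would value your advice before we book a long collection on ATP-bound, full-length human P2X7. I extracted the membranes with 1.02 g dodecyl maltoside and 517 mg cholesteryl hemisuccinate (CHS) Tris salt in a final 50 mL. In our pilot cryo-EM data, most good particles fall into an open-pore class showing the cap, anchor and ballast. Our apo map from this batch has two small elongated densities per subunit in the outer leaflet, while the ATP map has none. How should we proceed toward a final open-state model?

Go ahead with the batch you have. Human P2X7 runs into trouble when it is extracted with the rodent level of 8 mM CHS, which can leave the cytoplasmic domains faint or invisible beneath an otherwise normal receptor. Your weights correspond to 40 mM detergent and 17 mM CHS, which is already the working recipe for the human protein. Your complete pilot class agrees with that.

1. Collect the full dataset using the same grid conditions and ATP concentration.
2. Carry out your usual motion correction, CTF estimation and particle cleanup.
3. Classify in 3D, refine the best open class and inspect the local resolution before building.
4. Model the protein and ATP, adding lipids only where the density supports them.

The elongated features in the apo map are consistent with the two CHS molecules per subunit that can appear beside the helices in the closed state. They have not been seen in the ATP-bound open state, so their absence gives you no reason to add sterol or repeat the purification.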